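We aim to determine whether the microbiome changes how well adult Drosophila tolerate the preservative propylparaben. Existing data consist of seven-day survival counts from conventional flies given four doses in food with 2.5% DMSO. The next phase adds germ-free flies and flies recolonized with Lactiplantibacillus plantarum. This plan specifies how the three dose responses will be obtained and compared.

All groups, including new conventional cohorts, will receive 0.25% DMSO from 400× stocks. The earlier 2.5% can itself kill germ-free adults, and adding a solvent-free arm would not salvage the resulting curves.

Because 0.25% is not proven harmless and recolonization need not restore tolerance, each microbial condition will have vehicle and solvent-free controls. Analysis will proceed only if their survival agrees within every condition. Otherwise, we will repeat with less solvent. We will estimate propylparaben's effect against each condition's own vehicle and then contrast those estimates.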